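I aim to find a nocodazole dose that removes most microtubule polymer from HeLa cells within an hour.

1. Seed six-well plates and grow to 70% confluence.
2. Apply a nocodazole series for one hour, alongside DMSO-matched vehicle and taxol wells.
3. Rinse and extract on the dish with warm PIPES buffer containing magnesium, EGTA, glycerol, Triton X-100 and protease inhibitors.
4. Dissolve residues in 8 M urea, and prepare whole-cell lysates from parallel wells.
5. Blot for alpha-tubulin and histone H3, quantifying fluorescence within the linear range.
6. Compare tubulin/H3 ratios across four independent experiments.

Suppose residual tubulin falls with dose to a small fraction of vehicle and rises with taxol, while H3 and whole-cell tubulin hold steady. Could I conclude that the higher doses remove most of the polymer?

Detergent extraction separates the two tubulin pools by letting free dimers escape while assembled microtubules stay on the dish. The interpretation therefore rests on whether the residue faithfully represents the polymer present at the end of treatment.

Microtubules could fall apart during extraction, particularly if chilled or exposed to calcium. Warm PIPES with magnesium, EGTA and glycerol guards against both, and the vehicle wells undergo identical handling. The increase with taxol further shows that the assay responds to added polymer and that vehicle cells contain an extractable pool. Conversely, nocodazole is reversible, so some microtubules might regrow during the rinse. Regrowth would raise the residual signal, as would incomplete removal of soluble tubulin, so both would make the observed loss an underestimate.

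Cell detachment could also lower residual tubulin, since nocodazole causes loosely attached mitotic cells to accumulate. One hour, however, is only roughly a twentieth of a HeLa cell cycle, so few additional cells would arrest. Histone H3 stays with chromatin through Triton extraction, and its steady signal indicates that comparable numbers of cells remain and that recovery in urea is consistent.

Another possibility is that the cells simply contain less tubulin, because an enlarged free pool suppresses tubulin synthesis. The protein is too long-lived for that to matter much within an hour, and the unchanged whole-cell signal answers the concern directly. Quantification within the linear range makes it reasonable to treat a small fraction of the vehicle signal as a small fraction of the polymer. The remainder may include stable, drug-resistant microtubules, and a blot cannot show how these are distributed among cells, but neither point conflicts with a claim about most of the polymer in the population.

The risk that an artefact explains this pattern is low. It can be concluded with good confidence that the higher doses remove most microtubule polymer within an hour under these conditions, and the work can go ahead as planned.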